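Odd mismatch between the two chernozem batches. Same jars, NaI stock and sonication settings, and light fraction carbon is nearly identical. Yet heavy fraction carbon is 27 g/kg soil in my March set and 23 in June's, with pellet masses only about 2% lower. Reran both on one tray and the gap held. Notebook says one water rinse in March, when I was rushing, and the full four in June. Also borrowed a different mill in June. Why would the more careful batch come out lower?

Most likely the extra rinses washed carbon out of the June pellets. Concentrated NaI keeps clay and organic matter flocculated, but it also swaps sodium for the calcium that binds them. As the salt falls in later rinses, humus probably dissolves and fine clay disperses, and both get poured off. March's single rinse should have lost less, though it may be low too, and the light fraction would be unaffected because it was already removed.

The small mass difference fits. Losing 2% removes roughly 20 g per kg of soil, which could carry 4 g of carbon if it was mostly organic-rich material. Leftover NaI in March muddies that comparison, but its weight cancels out if you multiplied measured carbon concentration by actual pellet mass.

The mill is a distant second, through carryover in March or uneven grinding, and the shared tray rules out analyser drift. To check, grind clean quartz sand and splits of one soil in both mills.

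The quickest first step is to compare light plus heavy carbon with bulk carbon for each batch. I'd expect June to fall short, whereas recovery above 100% in March would suggest contamination. Then take two or three soils through four rinses, keeping each supernatant separately and drying parallel pellets after none and one. Grind everything in the same mill. Brown or cloudy later rinses are a good clue, and about 4 g/kg in rinses two to four would settle it. Warn whoever runs the TOC about the iodide, and don't rely on colour alone, since iodine is also brown.

For future batches, leave the heavy pellet unwashed, since harder spinning can't recover dissolved carbon. Aspirate all the liquid you can, dry at about 50 °C, weigh and grind it with its salt, and store it in a desiccator. Use that salt-inclusive mass in your calculation, and check the NaI powder for C and N. Iodide is hard on the analyser, so agree halogen trapping with the operator first. If you must rinse, keep it minimal and uniform, try about 0.01 M CaCl2 to limit dispersion followed by one quick water rinse, and report the carbon in the pooled washings separately. If you need to compare March with June, rerun them under one protocol, as the loss will vary between soils.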